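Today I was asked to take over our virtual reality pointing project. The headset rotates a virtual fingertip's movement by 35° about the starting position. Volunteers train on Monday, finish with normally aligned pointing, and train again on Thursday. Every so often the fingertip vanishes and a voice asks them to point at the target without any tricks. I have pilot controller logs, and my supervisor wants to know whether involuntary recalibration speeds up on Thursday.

I cannot assume the voice turns aiming off completely. Thursday's volunteers will remember their trick immediately, and any remnant could pass for faster recalibration, even concealing a decline.

On both days, I will instead lock the fingertip's path 15° off target, explain this, and ask people to ignore it and point straight. That removes the switching. A final block without the fingertip will check aftereffects, and Monday's adaptation must then wash out fully. Because washout feedback weakens later recalibration, I also need newcomers with matched aligned practice before blaming a Thursday drop on earlier exposure.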